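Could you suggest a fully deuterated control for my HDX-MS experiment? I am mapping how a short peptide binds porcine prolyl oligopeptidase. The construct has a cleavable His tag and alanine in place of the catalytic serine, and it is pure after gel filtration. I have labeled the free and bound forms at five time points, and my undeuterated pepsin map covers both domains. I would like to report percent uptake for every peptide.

Use the standard preparation. An active protease can cut itself while unfolding in guanidine, which calls for controls with and without an active-site inhibitor. Your construct lacks the catalytic serine, so one uninhibited control is enough.

Incubate the protein with reductant in 6 M deuterated guanidine for about three hours at 25 °C, matching your labeling deuterium fraction. Quench and digest it like your samples. For each peptide, calculate 100 × (m − m0)/(mFD − m0), where m is the labeled centroid mass, m0 the undeuterated mass and mFD the control mass.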